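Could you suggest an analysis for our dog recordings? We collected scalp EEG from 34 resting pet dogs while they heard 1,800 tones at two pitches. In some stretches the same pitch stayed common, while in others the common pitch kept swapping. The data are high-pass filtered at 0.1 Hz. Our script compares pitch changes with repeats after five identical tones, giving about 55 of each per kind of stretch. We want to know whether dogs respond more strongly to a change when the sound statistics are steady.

A quick run of that script could show a convincing mismatch response and wrongly suggest that dogs ignore context. Your question concerns a difference between two difference waves, which is smaller than the overall mismatch and has about twice its measurement error. Around 55 trials per cell is marginal, especially with the drift that a 0.1 Hz filter leaves.

Relabel the tones so that two identical predecessors are enough. Count every pitch change after such a run as a deviant, and use each run's third tone as a standard, in both contexts. If the common pitch has probability 0.85, expect nearly twice the deviants and almost 30% less measurement error.

Declare this your primary analysis beforehand, with electrodes and latencies suited to dogs. For each animal, subtract the swapping-context mismatch from the steady-context mismatch. Repeat with preceding run lengths matched across contexts to check for local repetition effects.

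Support for this choice comes from humans, so also report the five-tone estimate. A similar effect with a wider confidence interval would point to low power under your old rule.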